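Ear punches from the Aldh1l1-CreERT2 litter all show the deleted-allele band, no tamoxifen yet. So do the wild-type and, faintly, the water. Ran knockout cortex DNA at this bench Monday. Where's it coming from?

It's most likely carryover from Monday, especially if you opened tubes of amplified deleted-allele product there. The cortex DNA itself is the next suspect. A true wild-type has no floxed allele to delete and water has no template, so this run can't tell you anything about the litter.

Since the wild-type is stronger than the water, the lysis reagents or punch may be contaminated as well as the PCR setup.

- Discard the open water, primer dilutions, master mix and lysis reagents.
- Wipe the bench, racks, pipette exteriors and punch with fresh 10% bleach, leave it for 10 minutes, then rinse. Ethanol won't destroy DNA.
- Set up elsewhere with filter tips and pipettes that never touch PCR products.
- Run water, a blank extraction, fresh wild-type DNA, the old wild-type prep and a few pups, adding the knockout positive control last.

If the water is still positive, replace the primer stocks. If only the old preps are positive, including the wild-type, take new punches. If both wild-types give a band with clean blanks, check its size against the knockout, since it may be nonspecific or the unrecombined product.

If the controls are clean and freshly sampled pups stay positive, consider germline deletion or tamoxifen-independent recombination. A band in Cre-negative pups points to an inherited deletion, so test the parents too.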